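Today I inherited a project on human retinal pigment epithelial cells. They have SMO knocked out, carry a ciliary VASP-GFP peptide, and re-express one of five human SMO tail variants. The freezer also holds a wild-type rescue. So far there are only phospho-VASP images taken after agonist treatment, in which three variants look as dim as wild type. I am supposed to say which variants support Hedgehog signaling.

I am tempted to pass those three, but dim cilia prove neither transcription nor normal PKA binding. Mouse SMO W622A/R632A/R633A suppresses this reporter while failing to induce Gli1. Above all, then, I need GLI1 mRNA measured for every variant.

Alongside knockout and wild type, I need the human equivalent of mouse A635S. That change is meant to make the pseudosubstrate a substrate, and it weakens suppression, although perhaps not to knockout levels. The evidence comes from engineered fibroblasts and other labs' findings are mixed, so I must test these controls here first.

I will match ciliary SMO levels, then use 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, adjusting forskolin to an intermediate response that H89 blocks. From sum projections, I will take GFP-defined cilia, subtract ten-pixel ring backgrounds in both channels, and compare replicate means of phospho-VASP/GFP.

Persistent suppression calls for pertussis toxin at 100 ng/mL for 16 hours, with SSTR3 confirming that the treatment works. My table will give each readout its own column.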